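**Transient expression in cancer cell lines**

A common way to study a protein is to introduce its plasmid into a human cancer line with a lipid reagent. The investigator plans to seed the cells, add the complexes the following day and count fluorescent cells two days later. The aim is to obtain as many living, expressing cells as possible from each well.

For lines that lipofection kills, add the caspase inhibitor Q-VD-OPh at 100 µM, 20 minutes before the complexes, and maintain it for 48 hours. Unprotected, a sensitive line can lose over half its cells, largely through caspase-dependent apoptosis. The attached layer can hide this loss, so include floating cells in viability counts. The inhibitor prevents most of that apoptosis and, in HeLa, can roughly triple the expressing fraction counted by microscopy. Omit it when studying caspase-dependent processes, but otherwise make it part of routine transfection in sensitive lines.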